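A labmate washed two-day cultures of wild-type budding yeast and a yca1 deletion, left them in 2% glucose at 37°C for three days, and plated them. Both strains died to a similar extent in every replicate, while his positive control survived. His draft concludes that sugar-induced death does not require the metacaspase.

He has shown only that no protection was detected at 2% glucose. Killing levels off near 10 mM, and 2% (110 mM) can conceal about three logs of rescue. Neither replicates nor a positive control will reveal that.

He should titrate glucose on his wild type, since strains may differ, and choose the lowest dose giving full killing with countable colonies. He should then test both strains there and at 110 mM, comparing log10(mutant survival / wild-type survival) between doses with confidence intervals. Rescue confined to the lower dose is dose-dependent protection.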